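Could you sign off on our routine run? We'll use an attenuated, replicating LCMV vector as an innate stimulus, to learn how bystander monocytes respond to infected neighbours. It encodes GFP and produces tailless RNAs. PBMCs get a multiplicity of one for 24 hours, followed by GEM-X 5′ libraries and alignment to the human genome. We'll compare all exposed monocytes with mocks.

One change is needed. You are pooling two kinds of cell whose distinguishing mark seems beyond the method's reach. Yet a method can record things it was never aimed at, and an analysis that doesn't look for them leaves the groups needlessly mixed.

Here the mark is vector RNA. Standard oligo-dT picks it up without a tail, possibly by internal priming, in about a third of monocytes. Your human-only alignment would hide it, so you could credit bystanders with responses belonging to cells that contain vector.

Leave the bench protocol alone and obtain at least 30,000 reads per cell. Add the coding sequences of NP, GP, L, Z and GFP as genes before aligning all samples. After checking empty droplets and lymphocytes for ambient signal, analyse positive, exposed negative and mock monocytes separately. Treat the negative group as presumed bystanders, because some infections may escape detection.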